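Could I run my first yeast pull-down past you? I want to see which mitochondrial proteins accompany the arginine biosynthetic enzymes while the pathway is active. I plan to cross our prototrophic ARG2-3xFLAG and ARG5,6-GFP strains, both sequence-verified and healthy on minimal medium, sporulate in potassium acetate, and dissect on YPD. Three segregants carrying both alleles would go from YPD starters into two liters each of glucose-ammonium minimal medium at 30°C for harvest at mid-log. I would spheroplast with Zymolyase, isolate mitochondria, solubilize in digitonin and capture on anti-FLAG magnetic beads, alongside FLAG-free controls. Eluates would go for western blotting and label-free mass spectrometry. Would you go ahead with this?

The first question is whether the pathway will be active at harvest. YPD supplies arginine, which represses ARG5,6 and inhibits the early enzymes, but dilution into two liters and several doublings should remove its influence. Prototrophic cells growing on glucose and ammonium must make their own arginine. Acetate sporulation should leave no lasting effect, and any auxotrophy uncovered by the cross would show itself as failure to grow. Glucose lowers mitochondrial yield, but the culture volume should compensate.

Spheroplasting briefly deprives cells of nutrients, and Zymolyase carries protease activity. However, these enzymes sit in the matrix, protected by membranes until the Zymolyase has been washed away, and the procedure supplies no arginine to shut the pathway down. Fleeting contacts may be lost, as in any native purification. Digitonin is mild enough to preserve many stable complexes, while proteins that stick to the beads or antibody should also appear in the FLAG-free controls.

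The tags need more thought, because a growth failure would be costly to discover in the large flasks. Does each parent's health show that the two alleles work together? It shows only that each tag is tolerated when the other protein is normal. These enzymes physically associate, and Arg2 depends on that association for activity, so two mild disturbances could add up to an arginine requirement. Arg5,6 is cleaved, which should leave GFP on the reductase rather than on the kinase that binds Arg2, but that does not clear the pair if all three share a larger assembly.

From dissection through the starters, the segregants grow on YPD, which would conceal such a defect. Stored arginine might even support a doubling or two afterward. Supplementing would be no solution, since it suppresses the pathway under study.

The scale-up should wait for one test. Spot washed, tenfold dilutions of untagged, single-tagged and double-tagged cells on minimal medium with and without 1 mM arginine. Use the segregants only if they match their parents without arginine. Otherwise, do the pull-down from the FLAG-only parent, where mass spectrometry can still identify both Arg5,6 products.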